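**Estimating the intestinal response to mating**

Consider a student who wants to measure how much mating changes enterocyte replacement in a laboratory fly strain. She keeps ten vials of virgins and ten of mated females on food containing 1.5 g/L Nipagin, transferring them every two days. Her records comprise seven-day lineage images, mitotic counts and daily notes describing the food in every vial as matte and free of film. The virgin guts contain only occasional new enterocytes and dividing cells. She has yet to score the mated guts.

Begin by reducing the measurements to one mean per vial, because flies that share a vial are not independent replicates. For each gut, divide new enterocytes by total enterocytes in a fixed region, ideally rescoring both groups from coded images. Average within vials, then divide the mated group's mean by the virgin group's mean. Bootstrap whole vials for a 95% confidence interval, and present absolute values beside the ratio. Handle mitotic counts likewise.

Virgins make a poor reference when microbial slime coats their food and stimulates their stem cells, which can obscure the effect of mating. Here the surfaces stayed clean and the virgin guts are quiet. The student can use her baseline as it stands and keep her recipe. Additional preservative would solve nothing and could disturb the microbiota.

She should read the estimate in the ordinary way. An interval lying above one indicates faster renewal after mating. Provided mating succeeded and the sampling time was suitable, a tight interval around one supports little effect, whereas a wide one leaves the question open.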